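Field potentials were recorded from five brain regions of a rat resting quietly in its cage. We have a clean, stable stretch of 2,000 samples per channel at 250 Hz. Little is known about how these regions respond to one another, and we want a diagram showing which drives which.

Each region's signal is some function of past activity, plus noise. If that function is a weighted sum, x(t) = Σ_m A_m x(t−m) + e(t). Transforming to frequency gives A(f) = I − Σ_m A_m exp(−2πifm/fs), with fs = 250 Hz. Partial directed coherence (PDC) from j to i is then |A_ij(f)|²/Σ_k|A_kj(f)|².

Now suppose a few regions respond to an input's square. The sum cannot represent this, and plausibly borrows other channels as proxies. Phase shuffling destroys proxy relationships too, so false links test significant, even far from the nonlinear couplings.

Mutual information, I, assumes no functional form. This motivates a cross-check with partial mutual information on mixed embedding (PMIME).

1. Fit the autoregression, selecting its order by the Bayesian information criterion. Test each PDC link against at least 100 phase-randomised surrogates.

2. For each target, consider lagged variables spanning all plausible delays. Using nearest-neighbour estimates, repeatedly select whichever adds most conditional information about its future, until the gain is insignificant. Score each driver as I(future; its selected lags | other selected lags)/I(future; all selected lags). Nonzero scores are links.

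3. Compare densities and edges. If PDC is much denser and strongly disagrees, suspect nonlinearity and distrust its entire diagram, including apparently linear parts. Prefer PMIME for nonlinear dynamics.

4. Before deciding, consider coupling confined to frequency bands. PMIME can fail there while PDC handles linear coupling fairly well, so disagreement alone cannot prove nonlinearity. Report coupling that is both nonlinear and band-specific as unresolved.

5. Simulate known networks matching the rat's record length and spectra, with linear, quadratic and band-limited links. Tally every edge over about 100 realisations. Absent edges should appear at roughly the significance level or less.

That check matters because the evidence is narrow and differs between labs. No threshold for troublesome nonlinearity or density is established, and real networks can be dense.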